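The point of putting pipettes on two neurons is to learn whether one talks to the other. But in rat hippocampal slices, this can reveal far fewer connections than imaging does. Possibly the ATP and GTP spilled on the way in hush the conversation before you start listening.

Now consider recording the spontaneous rhythm of a diseased mouse retina. You give urethane to anaesthetise the animal and get a beautifully sharp peak at too low a frequency. Nobody knows why. What links these cases is that preparing to observe something has altered it.

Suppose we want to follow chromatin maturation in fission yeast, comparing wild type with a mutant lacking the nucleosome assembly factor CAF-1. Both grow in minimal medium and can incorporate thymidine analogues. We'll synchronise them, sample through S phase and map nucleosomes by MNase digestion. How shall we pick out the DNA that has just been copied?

Whatever tag we choose, the cells have to live with it while doing the job we're watching, and they may do that job differently. You'll probably suggest EdU. Well, that could be our spilled solution, or our urethane.

In budding yeast, wild type handles 50 μM EdU, yet in the CAF-1 mutant cac1Δ it can set off the checkpoint and severely impede S phase. Equal treatment can make the mutant look inherently slow. We don't know the mechanism, so in fission yeast this remains a suspicion.

Test it by following S-phase progression and checkpoint activation in each strain, with and without EdU. Unless EdU passes, adapt the budding yeast remedy for both strains. Grow them heavy on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate, shift to light medium before replication, and separate the nucleosomal DNA on CsCl gradients. You'll need to establish growth and timing for this species, and verify that the earliest heavy-light DNA, your replicated fraction, maps to origins.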